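It's tempting to believe that people told to stop aiming have stopped. In experiments with a rotated cursor, reaches made under that instruction are taken to show purely unconscious adaptation. But some deliberate aiming probably lingers. Since people aim more when they meet the rotation again, their unconscious learning looks better even when it's unchanged or worse.

The general difficulty is that trying to remove a contribution doesn't establish that you have removed it.

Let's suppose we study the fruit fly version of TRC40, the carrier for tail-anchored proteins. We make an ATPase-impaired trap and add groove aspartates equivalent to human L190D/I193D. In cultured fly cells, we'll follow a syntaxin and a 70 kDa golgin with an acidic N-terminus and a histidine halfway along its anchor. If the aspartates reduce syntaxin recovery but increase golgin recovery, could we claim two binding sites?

Notice that the claim requires our alteration to have eliminated a function. Whenever some function remains, we risk inventing a second process to explain it. The aspartates are our instruction to stop, and the golgin signal is the reach that may still contain aiming. We could announce a new site when the old one is responsible. Nor does losing the syntaxin reassure us, because a binding surface can reject one partner and welcome another.

Human TRC40 shows just such a split. Its aspartate mutant loses ordinary clients yet retains or enriches golgins with a central transmembrane histidine, possibly through electrostatics. In flies, we should suspect this and test it. Replace both aspartates with lysines, and compare golgin per unit of bait across all three traps. A fall with lysines would suggest a charge-sensitive groove. Retention with both would make another binding mode plausible, though it wouldn't locate a second site.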